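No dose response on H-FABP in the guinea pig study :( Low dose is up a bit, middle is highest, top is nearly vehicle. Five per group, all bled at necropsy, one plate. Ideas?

My first guess is that you missed the peak in the top group. H-FABP rises within an hour or two of injury and clears quickly through the kidneys, often within a day. If the top dose caused earlier damage, it could be back near vehicle by necropsy while the middle group is still releasing it.

Before leaning on that, plot the individual values. With five per group, one or two high animals could create the whole middle-dose peak. Cardiac puncture, skeletal muscle damage from handling or injections, and poor renal clearance can all raise H-FABP, so check bleeding notes, plus CK and creatinine if you can. Also check whether groups were necropsied or plated in dose order, and whether any top-dose animals died early or missed doses. Precipitation in the strongest formulation could have reduced exposure too.

The quickest bench test is to rerun a few top and middle samples at the original dilution, then at further 1:5 and 1:25 dilutions, with positions mixed. If the corrected top-dose values climb, you have matrix interference or a hook effect, and should use the range where dilutions agree. A hook is unlikely if your ELISA washes before the detection antibody goes on. Make sure the kit recognizes guinea pig H-FABP, too. Diluted guinea pig heart homogenate spiked into vehicle serum makes a handy positive control.

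Histology is the best tiebreaker, ideally alongside cardiac troponin I, which stays up longer. Worse lesions at the top dose would support a missed peak. Clean hearts and flat troponin throughout would suggest noise or a noncardiac source, while damage confined to the middle group would send me to the dosing records and drug levels.

Next time, bleed before dosing and at roughly 1, 4 and 24 hours, splitting time points across animals if needed. For now, I wouldn't read the low value as evidence that the top dose is safe.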